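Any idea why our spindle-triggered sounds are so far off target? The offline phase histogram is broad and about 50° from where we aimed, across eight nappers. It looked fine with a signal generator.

My best bet is that the phase tracker is struggling with real spindles. A generator gives it a steady sine wave, whereas spindles last only about 0.5 to 2 s and vary in frequency and amplitude. At 13 Hz, 50° is just 11 ms, and the offset and spread may have different causes.

1. The tracker's frequency may not match the sleeper's. Causal filters shift phase away from their center frequency, giving each person a different offset. Plot error against spindle frequency. If it slopes, center the filter on each person's peak, about 2 Hz either side, and correct for its phase response.

2. Triggers may come before the filter settles, as the spindle fades, or on false detections. Plot error against amplitude and time since spindle onset. If weak or edge events are worst, raise the threshold, require two or three good cycles, and predict less than one cycle ahead.

3. The offline analysis may measure something different. Match the channel, reference and phase convention, and check muted trials with a zero-phase filter. On sound trials, that filter spreads sound artifacts and evoked responses backward, which can make good targeting look wrong, especially if you read phase after onset. The effect may be small with quiet sounds, so check against a causal estimate from data ending at onset, bearing in mind that it can share the tracker's errors.

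4. Audio delay may be uncompensated, if the bench test used markers and the naps use actual sound onsets. Measure about 100 sounds with a microphone and compensate for the mean. A fixed delay mainly explains the offset, while jitter adds spread.

Start by plotting the eight nappers separately. Tight clusters at different angles suggest frequency mismatch, broad ones suggest poor detection or jitter, and a shared shift suggests delay or an analysis mismatch. Then replay a recorded nap through the system, so you can tune it without new volunteers.

Expect more spread than with the generator even after tuning. If it stays too broad, trigger on spindle presence and sort trials by phase measured from pre-sound EEG, or target the slow oscillation if that suits your question, since the same timing error costs only a few degrees.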